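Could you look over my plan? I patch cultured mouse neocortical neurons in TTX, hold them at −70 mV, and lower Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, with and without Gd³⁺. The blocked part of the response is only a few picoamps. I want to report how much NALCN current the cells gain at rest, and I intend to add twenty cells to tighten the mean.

Near rest, Gd³⁺-sensitive responses can include a voltage-dependent outward current that masks NALCN but appears minimal near −100 mV. More cells won't remove that bias.

Step from −100 to −50 mV in all four solutions. Calculate D(V), the low-minus-normal current minus the same difference in Gd³⁺. Evidence for the contaminant is limited, so look for reversal well below 0 mV. If D(V)/V plateaus at the most negative steps, report 0.7 × D(−100) beside your resting measurement. This rough estimate is no upper bound: it assumes ohmic behavior, and NALCN in cell lines can lose conductance with hyperpolarization.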